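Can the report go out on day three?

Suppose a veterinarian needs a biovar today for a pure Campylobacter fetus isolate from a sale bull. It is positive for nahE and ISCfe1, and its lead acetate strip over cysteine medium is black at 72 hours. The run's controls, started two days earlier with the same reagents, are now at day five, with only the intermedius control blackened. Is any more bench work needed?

No further work is needed. The difficulty with a 72-hour reading arises when the strip is negative. Some intermedius isolates have not blackened it by then and can be mistaken for biovar venerealis. Such vials need another reading at five days, followed by L-cysteine transporter PCR if they remain white.

This strip is already black. The extra incubation exists to catch late positives, so it could not alter the assignment. Transporter PCR is likewise a follow-up for negatives and is unnecessary here.

The ordinary conditions for accepting a positive are also met. Subsp. fetus usually produces hydrogen sulfide too, but nahE and ISCfe1 together identify this isolate as subsp. venerealis. The culture is pure, the uninoculated and biovar venerealis controls have stayed white through their whole incubation, and the known producer has reacted properly.

Record the reading time, the PCR findings and the control results, and issue the report today as Campylobacter fetus subsp. venerealis biovar intermedius.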